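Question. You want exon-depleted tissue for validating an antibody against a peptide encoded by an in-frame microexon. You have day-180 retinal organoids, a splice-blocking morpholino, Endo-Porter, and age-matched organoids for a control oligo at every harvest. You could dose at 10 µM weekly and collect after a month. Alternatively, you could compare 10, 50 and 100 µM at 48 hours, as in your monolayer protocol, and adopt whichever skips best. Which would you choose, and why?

Model answer. Natural changes in exon inclusion over a month are the obvious concern, but the age-matched controls account for them.

More important is that the second plan judges an unfamiliar material on a faster one's schedule. Any test with a cutoff fails the slow along with the incapable. Some rats learning to press for nicotine, for instance, favour the correct lever only later, possibly because indiscriminate pressing pays well enough at first, and early scoring counts them as non-learners.

The low dose is the late learner here. At 48 hours it will probably look ineffective, so we would adopt a high concentration and validate the antibody on injured tissue.

I would choose the month. In mature retinal organoids, skipping can accumulate for weeks, reaching roughly a third of transcripts at week four after one 10 µM dose, and over half with weekly doses. These are rough guides from thin evidence. Higher concentrations improve early skipping, but toxicity rises from 25 µM. I would give four weekly doses, monitor lactate dehydrogenase release, and measure skipped product as a percentage of skipped plus full-length before staining. If depletion were insufficient, I would continue dosing for longer before making the dose any stronger.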